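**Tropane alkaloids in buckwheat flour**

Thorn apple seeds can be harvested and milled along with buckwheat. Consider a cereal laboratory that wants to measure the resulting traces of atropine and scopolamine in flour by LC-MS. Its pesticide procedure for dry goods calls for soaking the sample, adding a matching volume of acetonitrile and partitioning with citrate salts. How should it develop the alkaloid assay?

Test the soak before inheriting it. With spiked dried herbal tea, this kind of extraction gives smaller tropane alkaloid peaks than acetonitrile alone, even after half an hour of shaking. Flour may behave differently and needs its own comparison.

1. Set up soaked and unsoaked portions of blank flour, using identical acetonitrile volumes, salts and shaking.
2. For each treatment, fortify some portions before extraction. Fortify the final extracts of the others at the equivalent concentration.
3. From raw areas, calculate the ratio of the early spike to the late spike. A lower ratio in soaked flour shows additional preparation loss.
4. Compare the late spikes directly. Lower areas in soaked flour show additional ion suppression. If neither difference appears, soaking costs no spike signal.
5. Extract naturally contaminated flour both ways, calibrating each in its own matrix extract. This step tests release from seed fragments, which added standard cannot mimic.

Choose the extraction on these results, and retain the soak only if they justify it.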